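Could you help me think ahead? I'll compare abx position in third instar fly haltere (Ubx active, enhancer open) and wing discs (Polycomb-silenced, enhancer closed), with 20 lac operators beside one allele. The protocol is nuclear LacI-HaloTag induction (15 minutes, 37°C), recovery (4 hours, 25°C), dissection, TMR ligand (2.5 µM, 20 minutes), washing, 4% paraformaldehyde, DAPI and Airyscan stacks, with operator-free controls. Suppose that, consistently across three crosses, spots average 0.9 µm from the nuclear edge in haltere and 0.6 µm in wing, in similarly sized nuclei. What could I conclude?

Your measurement is the distance between a concentration of TMR and the edge of the DAPI signal, so I would first ask what else could make a spot. Free LacI-HaloTag gives diffuse background, while aggregates or trapped dye could give puncta. Those should also appear without operators, however. Clean controls and typically one spot per tagged nucleus would make mistaken identity unlikely.

Could the labelling create the difference? Heat shock and bound LacI can disturb chromatin, but this is a small array, briefly induced, with four hours of recovery and identical handling. An artefact would have to move the locus about 0.3 µm more in one tissue than the other, which seems unlikely. If positioning were really the same, similarly sized nuclei should give similar distance distributions, and your difference comfortably exceeds the usual error in locating a spot's centre with Airyscan.

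Cell identity could hide some of the effect, because the wing disc's peripodial cells express Ubx. They are a distinguishable minority and would most likely dilute the contrast, so scoring the disc proper takes care of them.

You could conclude that the tagged abx region lies, on average, about 0.3 µm closer to the nuclear edge in wing cells, where Ubx is silenced, than in haltere cells, where it is active. That is a reproducible association between position and regulatory state. A mean distance of 0.6 µm does not establish lamina contact, and the comparison leaves open whether position contributes to silencing or follows from it.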